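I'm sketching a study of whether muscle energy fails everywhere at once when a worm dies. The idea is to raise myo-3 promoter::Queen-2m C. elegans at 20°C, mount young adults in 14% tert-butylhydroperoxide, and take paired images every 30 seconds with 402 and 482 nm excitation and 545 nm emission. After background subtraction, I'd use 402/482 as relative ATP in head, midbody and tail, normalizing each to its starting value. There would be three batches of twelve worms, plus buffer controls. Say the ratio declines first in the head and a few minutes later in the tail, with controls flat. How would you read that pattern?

Your reading depends first on whether Queen-2m can follow ATP in muscle. It responds around the low millimolar range, where muscle ATP should lie, and needs no worm-specific partner. Its response takes roughly seconds, against a lag of minutes spanning several frames. Partial saturation could hide the earliest loss, but creating the whole lag would require substantially more starting ATP in the tail. That seems unlikely in the same muscle type, and you can compare the ratios before normalization.

Dying tissue also acidifies and becomes autofluorescent, which buffer controls won't reproduce. However, acid generally suppresses the 482 nm excitation of this kind of chromophore more than the 402 nm excitation, tending to raise your ratio. Blue death fluorescence leaking in from the gut should also raise it. Neither readily explains a decline, although they, or oxidation of the sensor, could distort its size late on. Keep your regions on muscle and inspect both raw channels.

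Delivery matters for explaining the order. Your peroxide is roughly 1.5 M, against millimolar glutathione, so it will overwhelm the defences without running out. Once through the cuticle, a small molecule crosses the worm's roughly 30 µm radius in seconds, whereas diffusion along its 1 mm length takes roughly ten minutes or more. This small, uncharged oxidant should enter all along the body, but faster entry at the head could contribute a lag of minutes. The regional difference in ATP loss would still be real.

I would read the pattern as muscle ATP falling first in the head and later in the tail, so energy does not fail everywhere at once during this form of killing. Compare onset times within each worm, with an intermediate midbody supporting a head-to-tail progression. The result would not by itself establish a propagating signal, or the same order in death from old age.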